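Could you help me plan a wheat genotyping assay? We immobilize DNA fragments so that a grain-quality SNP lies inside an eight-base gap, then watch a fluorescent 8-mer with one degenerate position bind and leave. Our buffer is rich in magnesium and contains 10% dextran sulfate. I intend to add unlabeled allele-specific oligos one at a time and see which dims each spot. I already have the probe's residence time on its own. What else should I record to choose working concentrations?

Record residence time again at every oligo concentration. Your existing value may be much too long once a matching competitor is present, because 100–600 nM can end binding events early even without a toehold. Treating all the dimming as occupied gaps would miss that contribution.

1. On known wheat alleles, hold the probe at 100 nM and titrate matching and single-mismatch oligos separately from zero to 600 nM. Expect much weaker suppression from the mismatch.

2. Fit each dwell distribution, taking the population-weighted mean if it needs two exponentials. Try 1/τ = 1/τ₀ + kC, where C is competitor concentration and k is fitted.

3. Measure event frequency too. Use faster frames to catch brief events, and finish without competitor to confirm that the sites survive.

4. Pick the concentration that best separates match from mismatch in localizations per molecule. Threefold excess is a sensible start.

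5. Test all four bases and call from the competitor leaving the fewest localizations, excluding sparsely sampled spots.

Not every laboratory sees the shortening. Let your titration decide, and keep a blocking-only model if residence times hold steady.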